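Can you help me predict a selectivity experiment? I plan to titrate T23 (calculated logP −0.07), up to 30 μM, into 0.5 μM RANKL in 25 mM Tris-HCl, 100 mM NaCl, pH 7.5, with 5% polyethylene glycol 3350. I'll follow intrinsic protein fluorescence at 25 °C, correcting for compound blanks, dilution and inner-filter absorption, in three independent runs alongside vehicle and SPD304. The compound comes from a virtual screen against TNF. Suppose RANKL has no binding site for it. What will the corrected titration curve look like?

Intrinsic fluorescence changes when something alters the surroundings of the protein's aromatic residues or quenches them. Your corrections remove the compound's own emission, its absorption of light and the effect of dilution. Collisional quenching is negligible at 30 μM, because the excited state lasts only nanoseconds.

Could T23 form aggregates that capture RANKL and mimic binding? That is mainly a problem with hydrophobic, poorly soluble compounds. With a calculated logP of −0.07, T23 is fairly polar and should remain dissolved at these concentrations, so aggregation is unlikely to shape the curve. Its origin in a TNF screen gives it no way to affect RANKL without a site, and any effect of the polyethylene glycol is shared by the vehicle runs. SPD304, which also binds RANKL, should give a concentration-dependent change and confirm that the assay responds.

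The corrected T23 curve should be essentially flat up to 30 μM, staying near 100% of the starting fluorescence and overlapping the vehicle within run-to-run scatter, with no saturation and no dissociation constant to fit.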